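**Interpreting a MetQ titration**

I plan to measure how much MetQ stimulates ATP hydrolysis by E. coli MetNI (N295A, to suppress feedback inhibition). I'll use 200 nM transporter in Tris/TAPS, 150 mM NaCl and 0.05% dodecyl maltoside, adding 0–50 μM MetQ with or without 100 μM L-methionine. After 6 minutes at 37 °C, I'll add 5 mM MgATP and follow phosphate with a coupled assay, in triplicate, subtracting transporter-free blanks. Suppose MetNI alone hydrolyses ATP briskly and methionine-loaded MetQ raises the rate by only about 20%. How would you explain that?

I picture the transporter during its six-minute wait. It sits in about 1 mM dodecyl maltoside, several times the critical micelle concentration, so it should stay soluble. But it has lost the bilayer that normally helps restrain its helices. When ATP arrives, its nucleotide-binding domains may close and hydrolyse without waiting for MetQ, leaving little for MetQ to accelerate. Could that be enough? If MetQ gave tenfold stimulation in a membrane, roughly an eightfold rise in basal turnover would shrink it to 20%. That is plausible for an ABC importer in detergent, and fits the brisk unaided rate.

Meanwhile, methionine reaches the regulatory domains directly. Could residual inhibition cancel the stimulation? N295A should largely prevent that, and the methionine-only reaction will show any remainder. Even 50 μM MetQ leaves methionine in excess, so it should stay loaded.

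My likeliest explanation is that detergent has largely uncoupled MetNI from MetQ, so the 20% probably understates stimulation in a membrane. I would reconstitute the same preparation into lipid nanodiscs, where both faces remain accessible, and repeat the titration, comparing rates per transporter. I expect lower basal activity and greater fold stimulation, though only that comparison can establish how much.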